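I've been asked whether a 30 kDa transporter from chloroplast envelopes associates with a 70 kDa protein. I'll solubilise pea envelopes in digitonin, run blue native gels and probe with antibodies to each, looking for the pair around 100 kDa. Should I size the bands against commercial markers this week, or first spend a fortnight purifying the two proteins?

The quick route treats a shared address as proof of identity. But different species can arrive at one place, and I'd naturally see the one I wanted. Secreted and full-length amyloid precursor protein nearly coincide on brain blots, so their combined signal can be mistaken for the secreted form alone.

My transporter will be wearing detergent and lipid, which matter greatly for something so small. The 33 kDa yeast carrier AAC3 can appear near 120 kDa in extract while still a monomer. Mine might land beside its supposed partner without touching it, and I'd invent a complex. Even the soluble, disordered SDHAF4 can put its own oligomers where its complex ought to run, while the real complex runs higher. Reports of such shifts are mixed, and I need to check my own system.

I'll take the fortnight. Each protein goes on the gel alone, in a dilution series, along with the verified pair if I can reconstitute it. Clean standards could mislead too, so I'll match the extract's digitonin concentration and lipid, or spike them into the extract, before rejecting any candidate. Then I'll blot complete lanes for both proteins, and accept the pair only if its measured position and a co-immunoprecipitation both support it.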